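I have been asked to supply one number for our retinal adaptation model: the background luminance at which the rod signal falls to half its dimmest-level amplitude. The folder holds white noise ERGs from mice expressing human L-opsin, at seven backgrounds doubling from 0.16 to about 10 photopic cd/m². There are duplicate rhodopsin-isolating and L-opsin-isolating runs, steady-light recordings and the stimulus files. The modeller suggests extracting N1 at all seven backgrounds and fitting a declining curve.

That fit only makes sense if every point measures the same wave. Between roughly 2.5 and 10 cd/m², rhodopsin modulation in these mice can produce something like an upside-down cone response at nearly full size. A script would take its 40 ms trough, really an inverted P1, for N1. Those false amplitudes could prop up the tail of my curve and distort the halfway point. So I need to sort the traces before measuring them.

First I'll confirm that mean chromaticity matched between conditions. Then I'll cross-correlate each ERG with the excitation of the modulated pigment, treating the steady-light recordings identically to estimate noise. I won't use an LED channel as the reference, since it might run in counterphase.

Next I'll check the dimmest trace for the rod pattern: a trough near 32 ms, a peak near 60 ms and a late trough at 105 to 140 ms. For every rhodopsin trace that exceeds the noise, I'll calculate signed correlations with that template and with the negated L-opsin trace from the same background, and inspect the overlays. Squaring r would discard the sign I need.

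Only backgrounds with the rod pattern go into the fit. Inverted traces get a separate panel, as recorded. Flipping them would invent rod amplitudes, and zeros would drag the curve down artificially.

For retained traces, the first 6 ms sets the baseline. I'll read N1 and N2 from there, P1 from N1, and times from zero lag. I'll also correlate the duplicates point by point, watching for poor agreement near 2.5 cd/m². If N1 hasn't halved within the retained range, the modeller gets a lower bound.

Reports from other labs are mixed and the mechanism is unproven, so I must check whether and where our own traces reverse before fixing the fitting range.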